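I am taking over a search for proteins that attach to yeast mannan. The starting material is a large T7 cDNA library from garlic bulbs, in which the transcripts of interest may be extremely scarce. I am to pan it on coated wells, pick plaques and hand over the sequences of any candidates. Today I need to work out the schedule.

Normally I'd pan three or four times and pick, but a rare binder may still be invisible then. On mucin, a fucose-binding T7 clone needs six or more rounds to climb from one in 10⁸ to around 10%. Whether mannan binders behave similarly isn't established. To check my protocol, I'll seed insertless phage with a known mannan binder at several ratios, down to the rarest I need, and use plaque PCR each round to see when it reaches 10%. I won't stop the library before six rounds, and I'll run eight unless the control needs more.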